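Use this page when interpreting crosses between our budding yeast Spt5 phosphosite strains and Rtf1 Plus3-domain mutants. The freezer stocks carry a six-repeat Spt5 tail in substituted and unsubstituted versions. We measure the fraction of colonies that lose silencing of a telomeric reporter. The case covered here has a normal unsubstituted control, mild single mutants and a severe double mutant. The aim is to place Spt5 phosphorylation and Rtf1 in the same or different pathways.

Most people would first call this synergy and infer different pathways. However, shortening the tail is a third mutation, which can create synergy despite a normal control.

1. Substitute every repeat of a native-length tail at the endogenous locus, to remove that extra mutation.
2. Replicate the control, singles and double at both lengths, because length may affect only the double.
3. At each length, compare the double with a + b − ab (independence) and max(a, b) (epistasis), where a and b are single-mutant frequencies and background is negligible.
4. Assign pathways at native length, because synergy confined to short tails reflects lost buffering.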